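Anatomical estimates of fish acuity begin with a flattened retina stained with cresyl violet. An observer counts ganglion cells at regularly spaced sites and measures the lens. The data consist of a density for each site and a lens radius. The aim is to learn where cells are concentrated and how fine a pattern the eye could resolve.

A cell is counted only if it stains. Observed density therefore equals true density multiplied by the visible fraction. That fraction can approach one peripherally yet fall to a half or a third along the crowded meridian, where thick vitreous clings, though these values are tentative. Hence normal margins can accompany a falsely broken, flattened streak, and acuity falls with the fraction's square root.

Counts cannot separate the two factors, so inspect staining directly. If the meridian is paler than the periphery, clean another retina and confirm even staining before mapping.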